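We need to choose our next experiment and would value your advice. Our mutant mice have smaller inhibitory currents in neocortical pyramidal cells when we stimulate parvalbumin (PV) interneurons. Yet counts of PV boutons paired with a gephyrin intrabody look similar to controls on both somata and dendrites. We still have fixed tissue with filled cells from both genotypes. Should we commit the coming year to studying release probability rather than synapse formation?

Recount before committing, because you have not yet excluded synapse loss. Something like 20–35% of somatic PV synapses show no gephyrin, against about 10% on dendrites. Your assay therefore underrepresents the soma, and losing those unseen synapses would leave its counts unchanged. An intrabody shares this blind spot.

First, stain both genotypes for PV, VGAT and GABA-A α1. Count VGAT-containing PV boutons that contact the filled cell and appose its surface α1, regardless of gephyrin. Consider γ2 as well if the mutation might alter subunit composition.

Second, measure false negatives against synapses identified ultrastructurally, keeping compartments and genotypes separate. Estimate false positives by translating the receptor image, then calculate:

corrected count = (scored count − false positives)/(1 − fraction missed).

Do not borrow my percentages, which are thinly supported and may not fit your cells.

Finally, let the corrected counts guide the decision. A somatic deficit would justify studying synapse formation or maintenance, although the function of gephyrin-negative synapses remains untested. If numbers still match, pursue release probability alongside postsynaptic strength and interneuron excitability.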